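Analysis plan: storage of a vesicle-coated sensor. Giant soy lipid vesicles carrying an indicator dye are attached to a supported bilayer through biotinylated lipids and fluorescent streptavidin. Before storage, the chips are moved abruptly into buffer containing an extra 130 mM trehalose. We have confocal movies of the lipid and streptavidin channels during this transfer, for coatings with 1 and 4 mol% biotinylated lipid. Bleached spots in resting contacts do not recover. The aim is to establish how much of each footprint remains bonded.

Bonded area will be segmented in every frame, because absent recovery describes only thermal motion. Water leaving a vesicle can raise blisters that stretch bonds and drive them aside intact, far harder than diffusion does. Treating streptavidin as fixed would misread the resulting holes as destroyed attachments.

1. We will expect blisters, since a step of this size should exceed the opening pressure, roughly c√(k·kBT), for bond density c, stiffness k and thermal energy kBT.
2. Dark streptavidin holes that coincide with lipid domes will be excluded from the adhered area. The outline will be allowed to expand.
3. At 4 mol%, we will search the periphery for small, closely spaced holes. At 1 mol%, we will expect larger, more widespread ones.
4. Background-subtracted streptavidin intensity will be summed over the adhered area from the first seconds. A steady total will support displacement, while loss beyond photobleaching will suggest breakage. Evidence for conservation is limited, so each vesicle will be checked.

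Frames beyond the first few minutes will be analysed separately, because blisters may then bud and bonds may break.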